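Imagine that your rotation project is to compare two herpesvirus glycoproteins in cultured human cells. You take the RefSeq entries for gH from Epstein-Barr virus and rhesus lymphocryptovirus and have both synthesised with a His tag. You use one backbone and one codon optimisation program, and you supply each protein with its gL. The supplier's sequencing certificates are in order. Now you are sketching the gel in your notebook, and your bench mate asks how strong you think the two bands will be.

Check each reference against an independently sequenced genome, one residue at a time, before predicting anything. Here that check should lead you to expect a much fainter rhesus band. Its RefSeq gene apparently picked up three bases near codon 614 during assembly. The protein still reaches its normal end, but it loses a cysteine, gains a proline and expresses badly. Your certificates simply confirm that you received what you ordered.

Why not trust percentage identity? Because five changes in 700 residues leave you above 99%.

So bypass the submission that RefSeq copied and fetch the long-read sequence from the same strain. Align both with several relatives, find the mismatches beside the gap, and inspect the native DNA. Build the version that reads and conservation support. Then express old, new and EBV gH with gL, dilute from equal total protein, and compare unsaturated, normalised bands.

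Remember that this evidence covers one gene. Most of that genome appears sound, a broken disulfide is only a hypothesis, and you must measure how much correction helps.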